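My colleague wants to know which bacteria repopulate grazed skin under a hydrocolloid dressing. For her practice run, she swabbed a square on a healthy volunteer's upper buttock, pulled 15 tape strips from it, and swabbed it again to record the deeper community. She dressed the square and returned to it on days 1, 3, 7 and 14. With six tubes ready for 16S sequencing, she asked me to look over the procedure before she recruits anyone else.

Her second tube is the main weakness. Fifteen strips make a suitable wound, but they also remove the layers holding nearly all the bacteria. That swab will probably fail or show contaminants, making recovery under the dressing look falsely poor. Using only the surface swab could also understate recovery, because the community at two weeks tends to resemble the deeper layers.

I advised taking the deep reference at about 10 strips. Labs disagree on how well this holds, so she should first run 16S qPCR at 0, 5, 10 and 15 strips and keep the deepest level that consistently exceeds air-exposed swabs.

She should also stop reusing one square, since swabbing may remove bacteria or mix layers. One buttock should carry three baseline squares, stripped 0, 5 and about 10 times and swabbed straight away. The other should carry four squares stripped 15 times, each left unswabbed until its own visit. She can then plot two weighted UniFrac trajectories per person, one against the surface and one against the deep reference.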